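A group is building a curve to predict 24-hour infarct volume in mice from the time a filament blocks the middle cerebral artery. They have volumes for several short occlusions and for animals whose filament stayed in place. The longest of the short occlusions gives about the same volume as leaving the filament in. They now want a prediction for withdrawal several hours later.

Let P be the volume after permanent occlusion. Withdrawal at time t rescues a volume S(t), while returning blood may add a volume of injury H(t). Therefore:

V(t) = P − S(t) + H(t).

A curve that levels off at P assumes that H never exceeds S. Yet observing V = P shows only that the two are equal at that time, perhaps both zero. It puts no limit on H later. Once rescue is exhausted:

H(t) = V(t) − P.

Prediction thus requires measuring V at the late time itself. Randomize mice to late withdrawal or permanent occlusion, confirm reflow after withdrawal, and collect all brains 24 hours after onset. Sum (contralateral area − surviving ipsilateral area) × slice thickness, then estimate V − P with a confidence interval. Residual edema may contribute to that difference.

In spontaneously hypertensive rats, V/P can stay near 1 for release at two to four hours and reach about 1.5 at six. That evidence is limited and findings differ among laboratories, so let the mouse pilot determine whether and when V exceeds P.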